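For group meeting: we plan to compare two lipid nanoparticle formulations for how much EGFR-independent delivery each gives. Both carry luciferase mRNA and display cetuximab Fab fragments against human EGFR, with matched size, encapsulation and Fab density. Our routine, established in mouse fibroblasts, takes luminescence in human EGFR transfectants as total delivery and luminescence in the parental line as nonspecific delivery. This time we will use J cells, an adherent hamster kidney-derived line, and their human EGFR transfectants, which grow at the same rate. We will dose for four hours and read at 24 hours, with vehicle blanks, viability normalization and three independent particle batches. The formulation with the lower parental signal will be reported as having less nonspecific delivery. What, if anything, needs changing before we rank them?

Matched size, encapsulation and Fab density remove the obvious physical differences between your formulations, while blanks, viability normalization and independent batches cover background, toxicity and preparation variability. Luciferase reflects endosomal escape and translation as well as uptake, but that suits a comparison of functional delivery within one cell line.

That leaves the assumption that parental signal is independent of EGFR. It works in mouse fibroblasts because cetuximab does not appreciably recognise mouse EGFR, whatever amount those cells express. Your new parental cells lack human EGFR, but a kidney-derived line may express hamster EGFR. Cetuximab's species selectivity depends on a handful of contact residues, so failure to bind the mouse receptor does not establish failure to bind the hamster one. Nothing you describe rules out that binding, and many Fabs on one particle could make even a weak interaction effective.

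Would such a contribution cancel because Fab density is matched? It need not, since different lipids can change Fab accessibility and the efficiency of escape after receptor uptake. A formulation that is better at targeted delivery could then give the higher parental signal and be wrongly labelled less specific. A large increase in the transfectants would not settle this, because extra receptor could raise delivery whether or not the parental signal was partly receptor-mediated.

Cross-reactivity is only a risk at this point, but it could reverse your ranking, and competition tests it directly. Before ranking, dose both lines with each formulation after preincubation with excess free cetuximab Fab or an irrelevant Fab, keeping the competitor present for the four hours. The transfectants will show whether the block works. If it does and parental signal is unaffected, use your parental ranking as planned. If cetuximab specifically lowers parental signal, rank the formulations on the signal remaining under saturating blockade.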